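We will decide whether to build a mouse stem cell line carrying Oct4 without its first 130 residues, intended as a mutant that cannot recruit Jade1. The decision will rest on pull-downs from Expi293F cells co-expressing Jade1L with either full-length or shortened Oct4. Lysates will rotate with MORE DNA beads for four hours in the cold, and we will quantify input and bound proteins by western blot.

Every lysate, including controls, will receive 20 µg/mL MG-132 alongside the usual protease inhibitor cocktail before beads are added, with buffers supplemented to match. This truncation appears to degrade during bead incubation, and MG-132 appears to prevent that. An input taken beforehand would miss the loss, so we could build a line around a false binding defect. We will divide bound Jade1L by its input and subtract the same ratio for a Jade1L-only control. We will commission the line only if the truncation recruits less at similar Oct4 recovery and below saturation.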